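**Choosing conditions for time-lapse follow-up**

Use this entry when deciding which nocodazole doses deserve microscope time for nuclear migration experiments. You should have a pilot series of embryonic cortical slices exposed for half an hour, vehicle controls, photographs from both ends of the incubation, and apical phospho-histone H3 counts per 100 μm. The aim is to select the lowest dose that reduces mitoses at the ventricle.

1. Trace apical length between identical landmarks in both photographs. Nocodazole can thin the wall and lengthen this surface 1.2–1.3-fold, diluting density by about 20%.
2. Calculate s for every dose: divide its after/before length ratio by the vehicle ratio. Findings differ among labs, so verify expansion locally.
3. Multiply treated densities by s, because raw values could select a dose that merely spreads cells. Use s² if endfoot areas indicate equal spreading in both directions.
4. Choose using the remaining deficit, including uncertainty in s, since only that deficit suggests fewer arrivals.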